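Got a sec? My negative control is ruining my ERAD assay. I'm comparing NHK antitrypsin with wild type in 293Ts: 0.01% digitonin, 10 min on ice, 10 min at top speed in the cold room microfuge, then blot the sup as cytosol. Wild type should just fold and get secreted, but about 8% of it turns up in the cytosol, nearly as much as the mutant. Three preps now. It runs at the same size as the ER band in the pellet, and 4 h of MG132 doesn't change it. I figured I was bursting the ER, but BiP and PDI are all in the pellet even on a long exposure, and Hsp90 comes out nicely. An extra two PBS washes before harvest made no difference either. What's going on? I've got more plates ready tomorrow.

My bet is that your wild type is inside small ER-to-Golgi transport vesicles that a microfuge won't pellet. These carry cargo with ER-type glycans but largely exclude BiP and PDI, so your markers would miss them. Dislocated protein should build up with MG132 and usually runs smaller after deglycosylation.

Tomorrow, split one supernatant from each construct:

1. Spin one portion at 100,000 g for 45 minutes at 4°C, then blot both fractions. Probe for the vesicle marker ERGIC-53 too, which should pellet while Hsp90 stays soluble. If wild type pellets, add this spin to your protocol.
2. Treat another with proteinase K (50 µg/ml, 30 minutes on ice), with and without 1% Triton, keeping an untreated aliquot. Stop with PMSF and boil immediately. Protection that Triton abolishes means vesicles. Folded antitrypsin may only be clipped, so count a size shift as digestion.

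If it stays soluble and is accessible without Triton, digitonin is probably opening the ERGIC or cis-Golgi, which have more cholesterol than the ER. Try 0.0025 to 0.01% for five minutes and take the lowest dose that releases Hsp90. Failing that, break the cells with a ball-bearing homogenizer in isotonic sucrose and ultracentrifuge.

Include NHK with and without MG132, since some of its signal may be the same background. The vesicle share can differ between proteins, so treat your current numbers for both as upper bounds on the free protein extracted. An Endo H-treated lysate lane will mark where the deglycosylated form runs, which is your most convincing evidence of dislocation.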